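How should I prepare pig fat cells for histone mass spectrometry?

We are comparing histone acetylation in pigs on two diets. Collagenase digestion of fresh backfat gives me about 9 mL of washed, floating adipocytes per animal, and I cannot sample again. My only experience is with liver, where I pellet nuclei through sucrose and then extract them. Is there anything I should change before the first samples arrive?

Yes, leave out the nuclear preparation, which can cost you half or more of your yield with adipocytes. Liver needs it because hepatocytes are packed with cytoplasmic protein. Your cells are nearly all fat, which floats off, and acid precipitates most of their nonbasic protein anyway.

Drain the cells, add 0.33 M sulfuric acid and immediately give five Dounce strokes. One packed-cell volume of acid is a reasonable first guess. Spin for 10 minutes at 250 × g and discard only the oil. Mix the pellet back into the watery layer, because histones may be in either, and rotate in a clean tube for 2 hours at 4°C. Clear at 100,000 × g for an hour at 4°C, then precipitate the supernatant with 25% trichloroacetic acid.

Plan on something near 100 µg of protein, about two thirds histone by Coomassie staining. The support for this is limited to human cells, so practice on spare backfat. Blot equal cell equivalents of whole cells and extract for H3 and H2B to see how much you recover.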